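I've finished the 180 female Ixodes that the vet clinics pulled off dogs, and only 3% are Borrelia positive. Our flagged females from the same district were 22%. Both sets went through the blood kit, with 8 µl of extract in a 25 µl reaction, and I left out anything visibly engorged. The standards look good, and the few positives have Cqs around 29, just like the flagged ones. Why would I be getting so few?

I'd suspect inhibition first. Ticks taken off a host can inhibit qPCR even when flat and put through a blood kit, and 8 µl is nearly a third of your reaction. Flagged ticks may tolerate that volume, and clean standards won't reveal the problem. Nor do normal Cqs clear you, since some extracts can fail completely while the rest amplify on time. This doesn't hold in every lab, so check it with your own kit and assay.

Take 40 to 50 dog tick negatives and a few flagged negatives, and run each at 8, 5 and 2 µl with a few hundred copies of your standard per reaction, alongside spiked water. Count outright failures, and look for delays of more than a cycle or two. Also run those extracts unspiked at 2 µl and with a tick gene assay. If they're inhibited, rerun every negative in duplicate at a volume with no spike failures, probably 2 µl. That costs only two cycles, which you can afford at Cq 29, though very light infections may slip through. If failures persist, go lower, add BSA at about 0.4 µg/µl, or use an inhibitor-tolerant mix. Put stubborn extracts through an inhibitor removal column.

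If the spike is fine but the tick gene is late or missing, the DNA was degraded or poorly recovered. Ask the clinics how they stored the ticks, since sitting damp or in formalin does real damage, and see whether the positives all came from one or two practices. Fresh ticks collected into tubes you've prefilled with ethanol are the fix, cut open or crushed before digestion.

Check the species too, if you've only identified them to genus. Dogs pick up nest dwellers such as I. hexagonus and I. canisuga that flagging rarely catches, and sequencing tick 16S from the extracts will separate them.

If all that checks out, the difference may be real. Dogs sample different habitats, many ticks may come from a few animals, and feeding can change detectable spirochaete loads, especially on vaccinated dogs. I'd then report the two groups separately, but I wouldn't quote the 3% until you've seen the spike results.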